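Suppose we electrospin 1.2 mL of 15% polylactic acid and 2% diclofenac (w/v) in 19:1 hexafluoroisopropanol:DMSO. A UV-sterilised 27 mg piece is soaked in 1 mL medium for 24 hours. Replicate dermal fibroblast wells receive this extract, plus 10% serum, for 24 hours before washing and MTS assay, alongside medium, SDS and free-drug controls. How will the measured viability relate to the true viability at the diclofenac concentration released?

We start with 180 mg polymer, 24 mg diclofenac and 60 µL DMSO, about 66 mg. A dry 27 mg piece holds roughly 3 mg drug, giving at most about 10 mM in the extract. Some stays in the fibres, but even a tenth could affect fibroblasts.

Could DMSO follow it and kill cells? If none evaporated, our piece would be a tenth of a 270 mg mat and carry 6 µL. Complete leaching gives 0.6%, which fibroblasts generally tolerate for a day, and actual carryover will be lower. Hexafluoroisopropanol is harsher, but it boils near 58 °C and mostly leaves during spinning and drying, so it is probably minor beside millimolar diclofenac.

Next we add serum, which binds some drug, but does so equally in serum-matched free-drug controls. Washing then removes extract and detached dead cells, leaving little to react directly with MTS. The colour comes from the surviving cells' metabolism.

We therefore expect measured viability to approximate true viability at the released concentration, with no appreciable DMSO contribution. We should compare it with free drug at the concentration measured in the extract, allowing for dilution by serum.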